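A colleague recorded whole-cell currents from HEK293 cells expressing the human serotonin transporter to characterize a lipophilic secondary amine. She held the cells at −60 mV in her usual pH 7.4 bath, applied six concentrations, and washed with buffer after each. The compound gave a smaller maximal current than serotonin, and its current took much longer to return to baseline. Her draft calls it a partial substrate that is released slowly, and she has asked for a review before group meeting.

Record the main dataset again at external pH 5.5, and measure decay by switching directly into saturating blocker. The neutral amine diffuses into the cell and inhibits the transporter from inside, lowering the maximum. During washout it leaks back out and reactivates the transporter, prolonging the current. Both conclusions could therefore be artifacts.

Use a bath containing, in mM, 140 NaCl, 3 KCl, 2.5 CaCl₂, 2 MgCl₂, 20 glucose and 10 MES. At pH 5.5, the neutral fraction is about 80-fold lower. Keep the pipette at pH 7.2, with 133 potassium gluconate, 5.9 NaCl, 1 CaCl₂, 0.7 MgCl₂, 10 EGTA and 10 HEPES.

Confirm that serotonin's Km shifts only modestly, staying near 1 µM. Apply each substrate concentration for 5 seconds at −60 mV, normalize to 10 µM serotonin in the same cell and bath, and fit I = Imax·C/(Km + C). A downturn at high concentrations suggests continuing accumulation.

Acidification largely repairs amplitudes, but decay in buffer can still mislead. Apply five to ten times Km, then switch within 100 ms into 100 µM cocaine at pH 5.5. Cocaine captures transporters as they return outward and prevents rebinding. Treat serotonin identically and fit single exponentials.

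The whole difference from serotonin may vanish, which would indicate rebinding. A shared rate near 3 s⁻¹ reflects the potassium-dependent return step and resolves neither off-rate. Only persistent slowness supports slow release or a slow conformational step. Repeat with tenfold more substrate, since further slowing suggests residual permeation.

Report the ionic conditions with each rate. Neither tight binding nor slow peak recovery with high internal sodium would rescue the draft, because neither measures release during forward cycling.

This approach rests on a few related amines, and results from other labs are mixed. She should check it by comparing buffer and blocker washouts in the same cells.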